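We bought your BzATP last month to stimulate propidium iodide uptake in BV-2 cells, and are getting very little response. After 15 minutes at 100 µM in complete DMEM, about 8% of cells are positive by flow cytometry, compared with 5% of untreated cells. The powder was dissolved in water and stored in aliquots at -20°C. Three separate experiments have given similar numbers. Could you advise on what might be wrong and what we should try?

The likeliest problem is that 100 µM BzATP is too little in complete DMEM. BV-2 cells carry mouse P2X7, which is much less sensitive to BzATP than the rat or human receptor. The medium's calcium and magnesium suppress activation further, and serum enzymes can degrade the agonist. Dissolving it in water and freezing aliquots is appropriate.

Try 100, 300 and 1,000 µM for 15 to 30 minutes at 37°C in serum-free buffer containing 140 mM NaCl, 5 mM KCl, 10 mM glucose, 10 mM HEPES and 0.1 mM calcium chloride at pH 7.4. Include 3 mM neutralized ATP as an independent agonist, and preincubate a parallel set with 10 µM A-740003 for 20 minutes to confirm P2X7 dependence.

The next possibility is detection. The dye must be present during stimulation, because the pore closes when agonist is washed away. Propidium also enters less readily than YO-PRO-1 or ethidium, so a gate set on bright, dead cells can miss the modest shift in live ones. Check median fluorescence in your existing files, and try 1 to 2 µM YO-PRO-1 next time. Harvest gently before stimulating in suspension, so that responding cells aren't lost through detachment and washing.

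Less likely, your BV-2 stock has little functional P2X7. If neither agonist works in the new buffer, test an earlier passage alongside a known responder such as J774 cells.

If ATP works but BzATP fails even at the highest dose, suspect the BzATP stock. Check the concentration against the molecular weight on the vial and dissolve fresh powder if any remains. Should that also fail, please send us the lot number and the ATP comparison so we can investigate.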